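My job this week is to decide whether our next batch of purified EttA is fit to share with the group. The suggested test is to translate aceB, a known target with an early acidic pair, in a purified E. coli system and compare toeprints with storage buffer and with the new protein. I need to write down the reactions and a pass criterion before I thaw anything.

I would naturally pass a batch that clears a stall band, but aceB gives me no band to clear. Its motif is blank with buffer and blank with active EttA, even though the factor raises protein output. Good and dead batches could look identical there.

To see that site I need EttA-EQ2, the ATPase-deficient mutant. If we have none, I must allow for its arresting cell growth during production. My steps will be these.

1. I will prepare native aceB and a version with both acidic residues replaced by Asn or Gln, which removes the motif band and the EttA response.

2. I will combine 1 µM mRNA and 2 µM EttA-free ribosomes in PURExpress ΔRibosome. Each template gets buffer, 5 µM new EttA or 5 µM EQ2 for 15 minutes at 37 °C, followed by primer extension and a gel with a sequencing ladder.

3. I will mark the start in a separate thiostrepton reaction, because EQ2 also holds ribosomes there on either template. Only a band lost on neutralisation belongs to the motif, though it may sit at a neighbouring codon.

4. I will measure reporter output from both versions, with and without the new batch. The EQ2 band tells me that my template has the expected site, but it says nothing about the activity of the protein in a different tube.

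5. For a toeprint that does test the batch, I will run yjbJ and its neutralised partner under the same conditions. Native yjbJ shows its band with buffer, and active EttA clears it, so those two treatments suffice.

I will release the batch if it clears the yjbJ motif band and raises output from native aceB but not from the neutralised version.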